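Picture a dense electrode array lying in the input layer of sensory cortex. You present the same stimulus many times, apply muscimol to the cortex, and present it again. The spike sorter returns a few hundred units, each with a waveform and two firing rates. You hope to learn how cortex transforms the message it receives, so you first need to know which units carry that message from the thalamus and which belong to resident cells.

Most of you would pick the units whose rates held steady. But thalamic axons can lose around 80% of their firing under cortical muscimol, for reasons that remain unsettled. Local cells lose almost everything. Your evidence is therefore a unit that keeps firing among quiet neighbors.

Begin at curation. Axonal spikes are about half the size of somatic ones, so never drop a cluster just because it is small, widespread, multipeaked or flagged as multiunit.

Second, average the raw spike-band signal on every channel, taking up to 50,000 spikes per unit. Correct the sampling offsets and plot several milliseconds, saturating the scale near 5 µV. You want a fast spike and then a second peak that lasts over 1 ms and covers more than 10 Neuropixels 1.0 channels. A narrow spike is insufficient.

Third, restrict yourself to places where cortex went nearly silent, and remove units whose waveforms changed. Write down each remaining rate and divide it by the rate before the drug. Think of about a fifth for axons and a fiftieth for local neurons. Individual units scatter widely and there is no validated cutoff, so compare neighbors within a session.

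Fourth, if you can, inject 100 nL of 100 µM tetrodotoxin into the matching thalamic nucleus. True thalamic axons should now stop.

Finally, assign labels. The waveform together with residual firing earns "putative," and thalamic silencing earns "confirmed." Conflicting evidence earns no label, because an underdosed cortical cell also keeps spiking. Clustering around layer 4 adds support, as does a lower Fano factor, the spike-count variance divided by the mean.

These expectations apply to tangential recordings in mouse visual cortex, and laboratories do not all find the same thing. Use the thalamic injection to test them for your own dose, area and brain state.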